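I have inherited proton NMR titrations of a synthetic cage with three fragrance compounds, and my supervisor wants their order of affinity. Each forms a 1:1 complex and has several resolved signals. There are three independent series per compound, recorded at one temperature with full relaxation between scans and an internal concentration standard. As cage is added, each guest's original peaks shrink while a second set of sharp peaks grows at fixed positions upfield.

With several protons per guest, I briefly wondered whether my choice of signal could decide the order. That happens in fast exchange, where Kd is extracted from a moving peak along with an unknown limiting shift. Small or nearly linear movements can then give extreme estimates, and it makes sense to compare protons before fitting a shared constant.

My peaks stay put, however, and free and bound guest appear separately. This is slow exchange. The areas give the populations directly, and there is no limiting shift to estimate, so I'll use ordinary integration.

1. I'll phase each spectrum, correct its baseline and select a clean pair of free and bound signals belonging to the same guest protons. The scans were fully relaxed, so their areas should be proportional to concentration.
2. I'll convert those areas to concentrations against the internal standard, allowing for the number of protons in each signal. Free and bound guest should add up to the amount supplied, which checks for evaporation or precipitation.
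3. I'll find the free cage concentration by subtracting the complex concentration from the total cage concentration.
4. I'll calculate Kd = [free cage][free guest]/[complex] at points where all three concentrations are well determined. Peaks barely above the noise, or differences between nearly equal numbers, would make that ratio unreliable.
5. I'll check that Kd stays steady across each series, as it should for 1:1 binding with accurate stock concentrations.
6. I'll take one estimate from each independent series and use the three to calculate a mean and confidence interval for that compound.

My supervisor will get a table with the lowest Kd first, the solvent and temperature stated, and a note on any compounds too close to distinguish. These spectra need no pooling of shift curves.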